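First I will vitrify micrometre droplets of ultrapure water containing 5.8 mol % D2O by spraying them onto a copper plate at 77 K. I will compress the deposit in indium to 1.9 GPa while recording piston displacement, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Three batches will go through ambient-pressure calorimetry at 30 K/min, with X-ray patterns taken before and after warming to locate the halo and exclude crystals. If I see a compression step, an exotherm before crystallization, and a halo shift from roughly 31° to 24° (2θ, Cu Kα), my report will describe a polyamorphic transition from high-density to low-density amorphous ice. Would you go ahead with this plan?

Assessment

The warmest step under pressure is 175 K, so could the sample crystallize there? At ambient pressure it would, but crystallization of dense amorphous ice moves upward with pressure, to a little above 180 K near 1.9 GPa. The margin is modest but usable, and annealing should give very-high-density amorphous ice. Decompression at 140 K to 0.15 GPa then relaxes it to the expanded high-density form, stopping above the pressure where it readily converts to low density. Appreciable crystallization, including any from spraying, would show as sharp peaks in the first X-ray pattern.

Does the heavy water change this? Full deuteration shifts the relevant temperatures by a few kelvin, so 5.8 percent should shift them by a few tenths. It exchanges to give mostly HDO within the same hydrogen-bonded network, leaving no separate solute to segregate or produce its own thermal signal.

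Could fast heating merge the two exotherms? I expect conversion around 130 to 140 K and crystallization around 160 to 170 K. At 30 K/min they lie about a minute apart, against an instrument response of seconds. The first releases roughly 0.5 kJ/mol, or nearly 30 J/g, which is easily measured with milligrams of ice.

Might the other signatures have a duller explanation? Closing pores between droplets moves the piston too, although amorphous densification gives a distinct volume loss of about 20 percent. Packing micrometre droplets cannot move a molecular diffraction halo anyway. With 1.54 Å radiation, 31° and 24° correspond to characteristic spacings of about 2.9 and 3.7 Å, the recognized values for the high-density and low-density forms. Relaxation within the dense form moves the halo only a few degrees, well short of 24°, while indium gives narrow lines that cannot mimic a broad halo.

Yes, I would go ahead as planned. If the compression step, early exotherm and halo shift appear across three batches without ice crystals, I would be confident in describing a polyamorphic transition from high-density to low-density amorphous ice.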